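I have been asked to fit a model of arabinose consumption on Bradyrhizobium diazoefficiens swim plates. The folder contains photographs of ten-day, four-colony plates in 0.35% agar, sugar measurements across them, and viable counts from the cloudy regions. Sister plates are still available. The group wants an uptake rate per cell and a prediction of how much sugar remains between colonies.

My fit depends on where the consumers are. I could attach a steep exponential tail to each visible edge, but that might undercount outer cells a hundredfold and inflate uptake per cell. Swimmers can populate clear agar at around 10⁷ CFU/ml 4 mm out, and 10⁸ between colonies.

Those are rough guides and give me no tail shape. I will sample the gaps and an outward transect on sister plates, disperse the agar, and plate 10⁻² to 10⁻⁶ dilutions. Colonies ÷ (millilitres plated × total dilution) will supply my density map before I fit any rates.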